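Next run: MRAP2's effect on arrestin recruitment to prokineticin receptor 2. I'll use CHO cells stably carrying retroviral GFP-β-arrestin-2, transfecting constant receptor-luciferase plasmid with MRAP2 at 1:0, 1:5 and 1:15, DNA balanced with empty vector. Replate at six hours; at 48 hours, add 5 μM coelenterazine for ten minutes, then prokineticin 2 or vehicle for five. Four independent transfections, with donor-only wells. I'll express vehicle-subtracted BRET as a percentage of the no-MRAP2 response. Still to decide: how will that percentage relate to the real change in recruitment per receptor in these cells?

I'll follow the light from its source. Each receptor carries a luciferase, and some of its energy passes to GFP when arrestin binds. Dividing acceptor emission by donor emission largely removes differences in cell number, receptor expression and substrate decay. Subtracting vehicle removes donor spillover and basal transfer. What remains should scale with the fraction of receptors that gain arrestin after agonist.

Could the MRAP2 plasmid change the acceptor supply? That would be a real worry if arrestin were cotransfected and competing for expression. Here it comes from a stably integrated construct, and total DNA is balanced. To mimic a substantial effect, MRAP2 would have to deplete that established pool substantially, and I see no good reason to expect it. Directly excited GFP fluorescence, ideally in the transfected cells, is an easy check. Receptor expression may shift more, but that matters little while arrestin is in excess, and the luminescence will reveal any large shift.

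Next I ask which receptors get left behind. Coelenterazine enters cells, so internal receptors glow even though prokineticin 2 cannot reach them. MRAP2 can affect receptor trafficking, and any retention would lower the response. That would still be a real fall in recruitment averaged over the cell's receptors, but it could not be assigned to weaker coupling of each surface receptor. That narrower claim would need a surface measurement at each plasmid ratio.

So I expect the percentage to track the real change approximately in proportion. A reading of 50% means about half as much agonist-induced recruitment per receptor at five minutes, counting all tagged receptors, with no systematic correction needed for arrestin abundance. I can keep the planned normalization and describe it that way.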